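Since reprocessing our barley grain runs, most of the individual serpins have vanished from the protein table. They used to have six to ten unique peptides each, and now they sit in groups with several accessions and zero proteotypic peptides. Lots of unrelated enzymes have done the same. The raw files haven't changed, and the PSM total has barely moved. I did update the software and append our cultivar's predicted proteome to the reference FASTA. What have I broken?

Almost certainly nothing is broken except the uniqueness bookkeeping. Appending the cultivar proteome put many proteins in the database twice, with identical or nearly identical sequences under different accessions. Their peptides now match both entries and no longer count as proteotypic, which explains the stable PSM total and the unrelated enzymes.

To confirm, align the accessions in one serpin group. You should find a reference entry and its cultivar counterpart.

I'd search the cultivar proteome alone, with one representative isoform per gene plus contaminants, and transfer names from the reference by BLAST. If the prediction is incomplete, add only reference proteins that have no counterpart. Removing exact duplicates won't be enough, because entries differing by one residue still share most peptides, while loose clustering can merge real serpin paralogues.

If you need both databases, report protein groups and quantify on peptides unique to the group, or map both sets of accessions to common gene identifiers. Serpins that still share all their peptides should be reported together.

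If the groups don't contain such pairs, rerun a few files with the old FASTA in the new software. If the serpins stay missing, compare the protein inference and uniqueness settings with your old parameter file.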